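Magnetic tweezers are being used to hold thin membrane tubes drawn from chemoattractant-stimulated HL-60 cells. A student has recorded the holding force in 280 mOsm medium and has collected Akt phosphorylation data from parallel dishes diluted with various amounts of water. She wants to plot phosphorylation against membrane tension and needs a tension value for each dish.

A tube of length L and radius r has energy E = L(πB/r + 2πrT), where B is bending rigidity and T is apparent tension. Minimizing over r gives r = √(B/2T). The holding force is then F = 2π√(2BT), so T = F²/(8π²B), with B approximately 2.7 × 10⁻¹⁹ J.

Separately, conserving solute shows that taking volume V from osmolarity C₀ to C requires V(C₀/C − 1) of water.

Neither equation links C to T. That link depends on the cell, which compensates for moderate shocks, possibly through spare membrane or volume regulation. Expect unchanged force and polarity at 140 mOsm, but depolarization and about 1.5 times the force at 70 mOsm. Squaring gives roughly twice the tension. Scaling the baseline by dilution would therefore misplace her points.

She must measure each dose, with chemoattractant constant, pairing readings within cells before and five minutes after dilution. She should use single tethers no older than 15 seconds and count only reproducible force increases as raised tension. Because laboratories disagree about this response, her own curve should set the axis.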